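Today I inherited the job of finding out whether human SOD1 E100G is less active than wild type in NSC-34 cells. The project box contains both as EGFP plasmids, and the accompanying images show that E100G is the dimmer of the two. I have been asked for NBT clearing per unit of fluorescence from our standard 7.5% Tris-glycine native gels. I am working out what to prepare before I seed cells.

These cells make mouse SOD1, which will run too close to the EGFP fusions for accurate densitometry. Its clearing would enter my numerator without adding fluorescence, probably flattering dim E100G most. I will therefore move both inserts into tdTomato and save EGFP for pictures and denaturing blots.

The evidence for better separation is only qualitative, so I will require no clearing at the fusion positions in untransfected and inactive G85R-tdTomato lanes, adjusting the run if necessary. Then I can divide background-subtracted fusion clearing by fluorescence, excluding the host band, and normalize to wild type.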